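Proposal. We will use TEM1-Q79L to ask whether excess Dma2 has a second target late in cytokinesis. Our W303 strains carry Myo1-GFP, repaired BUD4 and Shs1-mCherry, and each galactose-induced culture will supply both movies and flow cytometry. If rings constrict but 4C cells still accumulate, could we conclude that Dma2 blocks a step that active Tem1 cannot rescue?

Review. Unequal induction between assays is the obvious worry, but both sample one culture. My concern is that a single engineered background stands for yeast in general, so its peculiarities will be assigned to the pathway. In flies, the repo-GAL4 stock used to manipulate glia can itself stall synapse dismantling, for unknown reasons, exaggerating the need for glia.

Your equivalent is the BUD4 repair. Under DMA2 overexpression, TEM1-Q79L restores septin clearance and proliferation with either allele, but division by cytometry only with W303's native truncation. Nobody knows why. You would be declaring a step beyond rescue when unrepaired cells complete it.

Please build control, DMA2, TEM1-Q79L and double strains with each allele. Run cytometry and spot assays on all eight, and add movies of the truncated DMA2 and double strains. Report clearance, constriction, division and growth separately for each background.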